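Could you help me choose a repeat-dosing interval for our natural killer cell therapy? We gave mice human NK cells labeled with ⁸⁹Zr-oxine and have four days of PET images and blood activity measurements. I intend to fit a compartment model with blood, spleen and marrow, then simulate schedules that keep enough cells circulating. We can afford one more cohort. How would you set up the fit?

Spend that cohort on better input data first. Your blood and marrow curves include zirconium shed by dead cells. A model would interpret it as long circulation and marrow storage, and could recommend doses too far apart. A free-isotope control would flag this without fixing it.

1. Give deferoxamine at 50 mg/kg intramuscularly, beginning 30 minutes before infusion and continuing three times daily to the final measurement. It promotes excretion of loose zirconium and seems to spare label inside living cells. If you move to ⁶⁸Ga, use deferiprone instead.
2. Keep some mice unchelated for comparison, measure leftover background with free isotope with and without drug, and confirm that your NK cells retain label equally in drug and buffer.
3. Express human-specific blood qPCR as percent injected dose per gram: 100 × cells per gram ÷ cells injected. Its curve area should roughly equal the radioactivity curve area, since correlation alone is insufficient.
4. Fit the chelated curves once they pass that check.

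Treat the marrow compartment cautiously. Tissue validation is thin and debris can retain label, so count marrow separately from bone.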